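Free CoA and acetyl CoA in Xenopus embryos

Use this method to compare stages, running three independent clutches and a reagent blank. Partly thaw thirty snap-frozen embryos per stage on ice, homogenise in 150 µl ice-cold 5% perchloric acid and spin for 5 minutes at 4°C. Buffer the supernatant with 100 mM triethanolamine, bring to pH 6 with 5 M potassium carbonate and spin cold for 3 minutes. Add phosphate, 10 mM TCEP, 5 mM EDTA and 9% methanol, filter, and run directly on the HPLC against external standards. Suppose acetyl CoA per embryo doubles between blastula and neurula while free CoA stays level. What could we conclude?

Cold perchloric acid precipitates proteins, stopping the enzymes that make and consume acetyl CoA, while both metabolites stay in solution. Potassium carbonate then removes perchlorate as its poorly soluble potassium salt. TCEP keeps free CoA reduced, and EDTA limits metal-catalysed oxidation.

Could acetyl CoA hydrolyse to free CoA along the way? The thioester is vulnerable mainly in alkali, and it is fairly stable in cold acid and at pH 6. Here the spins take minutes, the buffer guards against overshooting the pH, and samples run directly. Any small loss should also be similar at both stages. To create a twofold difference, handling would have to destroy about half the acetyl CoA in the blastula extracts alone, which these conditions give no reason to expect.

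Provided the three clutches agree, we could conclude that acetyl CoA per embryo, and its ratio to free CoA, roughly doubles between blastula and neurula. The combined pool has therefore grown, although these amounts do not distinguish faster acetyl CoA production from slower consumption.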